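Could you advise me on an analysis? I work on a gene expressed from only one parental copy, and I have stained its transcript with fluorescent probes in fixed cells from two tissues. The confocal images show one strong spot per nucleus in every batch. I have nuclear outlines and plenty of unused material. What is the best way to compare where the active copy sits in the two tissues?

First establish that the spot is at the gene, because RNA can accumulate elsewhere and look just as convincing. In each tissue, repeat the RNA detection with a biotinylated probe and tyramide, then denature and label the locus by DNA FISH in a separate channel. With both copies visible, measure each spot's 3D separation from the closest one. Consistent proximity, within roughly 1 µm depending on resolution, lets you compare tissues using the tagged DNA signals. Frequent separation disqualifies the transcript as a marker. Until then, describe your results as RNA locations only.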